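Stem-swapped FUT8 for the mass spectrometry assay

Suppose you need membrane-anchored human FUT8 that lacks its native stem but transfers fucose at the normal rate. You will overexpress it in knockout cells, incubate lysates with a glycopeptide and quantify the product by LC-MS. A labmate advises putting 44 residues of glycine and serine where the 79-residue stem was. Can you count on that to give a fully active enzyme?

Yes. That linker preserves the lysate activity of overexpressed human FUT8 per amount of enzyme. Matching all 79 residues with glycine and serine costs about half the activity, and a minimal connector costs nearly all of it, whichever instrument measures the product.

1. Build the 44-residue replacement. If you also want to show the effect of length, build a 79-residue one, but never use it alone, because it makes the native sequence look necessary.
2. Transfect knockout cells on three independent occasions, with wild type to set the target and empty vector to set the background.
3. Blot each lysate and total the intact and clipped enzyme. The replacement lowers abundance, so equal total protein does not mean equal enzyme.
4. Divide the background-corrected product by that total. Judge the need for the sequence from the best replacement, because one reproducible full rescue settles the question for these conditions.
5. Keep the native stem for work on turnover, association or localization, because the replacement degrades faster, associates less well with wild-type enzyme and partly stays in the endoplasmic reticulum. For the activity assay, use the 44-residue construct.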